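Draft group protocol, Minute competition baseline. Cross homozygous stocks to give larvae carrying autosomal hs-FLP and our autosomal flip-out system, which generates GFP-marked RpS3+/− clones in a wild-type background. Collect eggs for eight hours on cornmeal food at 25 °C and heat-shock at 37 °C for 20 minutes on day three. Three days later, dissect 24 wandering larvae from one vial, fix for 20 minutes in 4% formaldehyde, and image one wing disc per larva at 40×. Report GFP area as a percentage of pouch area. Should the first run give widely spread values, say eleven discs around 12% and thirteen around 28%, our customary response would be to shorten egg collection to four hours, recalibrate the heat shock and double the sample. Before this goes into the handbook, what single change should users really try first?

Let's look at the shape of the result before treating it as noise. Eleven discs near 12% and thirteen near 28% suggest two populations in roughly equal numbers, so we want something that divides larvae from one vial in half.

An eight-hour collection gives a range of ages at heat shock, but that should mostly smear the values, and picking wandering larvae narrows the stage at dissection. Larvae buried in the food warm more slowly than those near the surface, which could alter clone induction, though we would again expect a gradient, with no particular reason for an even split. Fixation and imaging are common to all discs. A segregating balancer or transgene would be an excellent candidate, but the parents are homozygous, and with autosomal constructs, sons and daughters inherit the same copies. Doubling the sample would just draw the same two groups more clearly.

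Now let's consider what a newly made RpS3 heterozygous cell meets over the next three days. Its fate depends on how fast its wild-type neighbours grow, how it handles its own stress and how readily it dies. Those conditions are not necessarily the same in every larva, because about half are female and half male. The sexes differ in growth, insulin signalling and final disc size, and each disc cell has its own sexual identity. Making the transgenes autosomal removes differences in their dosage, but leaves all that biology in place. Expressing GFP as a percentage of the pouch corrects for size, but not for a difference in how efficiently clones are induced or eliminated.

Sex is therefore the one evident even split that our protocol leaves unrecorded. It is my leading explanation, though only an inference, and these numbers cannot tell us which sex would be higher. Testing it costs almost nothing, since the testes of wandering males show as large translucent discs in the posterior fat body.

The handbook should tell users first to sex the larvae before dissection and analyse males and females separately, keeping the collection, heat shock and sample size as they are.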